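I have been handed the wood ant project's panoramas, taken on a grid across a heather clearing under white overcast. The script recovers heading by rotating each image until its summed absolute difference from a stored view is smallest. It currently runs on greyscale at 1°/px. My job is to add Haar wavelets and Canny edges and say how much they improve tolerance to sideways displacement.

I need a fair baseline first. Bright sky against heather will probably dominate the sum, aligning nearby silhouettes, which shift most. I'll threshold the sky, inspect the mask, zero those pixels in stored and current views, and confirm that skyline contrast drops. At this resolution, that alone can lift pixels from roughly last to level with edges and ahead of wavelets. I'll report raw greyscale too, but credit only encodings that beat the adjusted pixels. I'll also run 0.5°/px, since any wavelet advantage should come from fine detail rather than smoothing.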